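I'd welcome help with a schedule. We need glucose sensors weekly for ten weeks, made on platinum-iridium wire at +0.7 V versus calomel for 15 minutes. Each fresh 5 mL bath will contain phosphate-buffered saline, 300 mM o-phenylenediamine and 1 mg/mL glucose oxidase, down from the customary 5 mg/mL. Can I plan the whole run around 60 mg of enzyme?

Any economy in a bath that both forms a coating and fills it raises the question of whether the coating will seal but come out underfilled. That can happen when the film-forming ingredient is diluted, possibly because less precipitates. In these sensors, 10 mM monomer can sacrifice about fiftyfold in sensitivity with blocking unchanged, despite the richer enzyme-to-monomer ratio.

You're keeping the monomer at 300 mM, however, and there 1 mg/mL enzyme gives about the same sensitivity as 5. Findings on loading differ between labs, and your ordinary glucose calibration is the check for your own setup.

Schedule it as planned. Ten baths take 50 mg, leaving enough for two repeats. Weigh out 5 mg each week, keep the remainder dry and frozen, and calibrate each batch before use.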